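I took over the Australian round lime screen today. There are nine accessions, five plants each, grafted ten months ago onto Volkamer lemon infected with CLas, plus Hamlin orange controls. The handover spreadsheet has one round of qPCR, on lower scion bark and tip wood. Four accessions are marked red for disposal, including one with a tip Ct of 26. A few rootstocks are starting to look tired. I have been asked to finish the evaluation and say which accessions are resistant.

I should keep all four red accessions until I have leaf results, and judge them on leaves, regrowth, and transmission. The Volkamer is probably pushing bacteria into those stems, and my assay cannot tell living cells from dead ones. Even that 26 doesn't settle it, because tip wood occasionally reads like a susceptible control on a plant whose leaves are clean and whose buds infect nothing.

Was every plant really challenged? I'll test each rootstock, provisionally taking Ct up to 34 as positive, 34–36 as suspect, and anything later as negative. Infected bark often sits at 28–33, so I mustn't be stricter. Hamlin goes through everything I do.

Next I need midribs and young flush in their own tubes, sampled repeatedly, for two years if possible.

Those tired rootstocks make propagation urgent. They could take resistant scions down with them, so I won't hold decline against an accession. From each plant I'll graft two 3–5 cm pieces of tip budwood onto healthy sweet orange and extract a bit of each piece. Bark patches would fail too often. Recipients get tip-pruned at three months and leaf-tested at 12 and 24. I'll also root cuttings for leaf tests at ten months, which is easier here than top-grafting sweet orange or caging clean psyllids on flush for 72 hours. Anything that doesn't take goes down as missing.

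The cutback has to come last. I'll leave 5 cm above the union and test new leaves after 30 days, since regrowth should pull bacteria up.

An accession goes if its leaves are reproducibly positive or it transmits like Hamlin. It stays if leaves, regrowth, and recipients remain negative while Hamlin's turn positive. I'll trust those with negative tips most, and keep watching the others as "apparently resistant, with bacterial DNA in stems." Experience with this covers few genotypes on one rootstock, so I can't claim freedom from low-level infection, or field resistance.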